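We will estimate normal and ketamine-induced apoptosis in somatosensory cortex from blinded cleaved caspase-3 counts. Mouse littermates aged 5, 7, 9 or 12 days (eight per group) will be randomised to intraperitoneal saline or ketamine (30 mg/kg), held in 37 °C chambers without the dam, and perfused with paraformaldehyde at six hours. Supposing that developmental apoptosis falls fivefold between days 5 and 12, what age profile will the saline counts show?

Let's start with what the stain sees. Cleaved caspase-3 marks cells for a few hours while they die, so we get a snapshot of the death rate around perfusion. Without any developmental decline, we would expect roughly level counts, apart from some dilution as the cortex expands.

Could six hours away from the dam supply the same signal? Stress and missed feeds can promote neuronal death, and saline pups experience both. However, the chambers prevent chilling, and this is one short separation, mostly at ages when the corticosterone response is subdued. The clearer concern is with day-long or repeated deprivation.

Now we size it. Call the true rates five units on day 5 and one on day 12. Adding a whole unit at every age, enough to double the oldest group's count, still gives a threefold fall. Erasing the trend would take about four extra units in the oldest pups alone, which is implausible here. A proportional increase would leave the ratio untouched.

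We therefore expect saline counts to be highest on day 5, possibly still high on day 7, and lower on day 9, reaching roughly a fifth of the starting level by day 12. They should reasonably represent normal developmental apoptosis.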